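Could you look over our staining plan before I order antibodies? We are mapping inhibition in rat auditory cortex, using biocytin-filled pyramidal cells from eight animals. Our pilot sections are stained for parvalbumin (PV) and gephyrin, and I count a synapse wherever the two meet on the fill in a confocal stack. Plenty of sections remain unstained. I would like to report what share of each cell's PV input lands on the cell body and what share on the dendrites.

Order VGAT and GABA-A receptor α1 antibodies, and count VGAT-containing PV boutons facing α1 on the filled cell, whether or not gephyrin appears. In mouse cortex, gephyrin is undetectable at roughly a fifth to a third of somatic PV synapses but only a tenth of dendritic ones, so your rule probably understates the somatic share.

That evidence is thin, rats may differ, and α1 may miss synapses too. Identify some synapses independently, ideally by electron microscopy, and measure detection separately for soma and dendrites. Subtract false positives, then divide each count by its own detection rate.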